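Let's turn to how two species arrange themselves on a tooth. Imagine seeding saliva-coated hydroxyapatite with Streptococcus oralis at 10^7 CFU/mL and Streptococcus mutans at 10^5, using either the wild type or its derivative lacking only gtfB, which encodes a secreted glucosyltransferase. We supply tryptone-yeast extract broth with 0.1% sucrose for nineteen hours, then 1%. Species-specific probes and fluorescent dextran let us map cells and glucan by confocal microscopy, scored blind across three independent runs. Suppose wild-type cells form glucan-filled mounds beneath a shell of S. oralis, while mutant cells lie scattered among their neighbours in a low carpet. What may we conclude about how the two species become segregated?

The comparison holds the surface, partner species, inoculum and sucrose schedule constant, so the question is whether losing gtfB changes the picture by some route other than glucan-dependent construction.

One possibility is that the mutant simply grows too poorly to form mounds, particularly when it starts outnumbered a hundred to one. However, GtfB polymerises sucrose outside the cell and is not needed for sugar uptake or fermentation, so a severe growth defect is unlikely. Fewer mutant cells may be retained, but retention by glucan is part of the mechanism under test. Slower growth alone would also be expected to give smaller compact clusters, whereas these cells are scattered among their neighbours, which indicates lost cohesion.

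A second possibility is that imaging errors fail to cancel between a thick mound and a thin carpet. Probes and light penetrate dense structures less well, which could create an apparent shell around a dark centre. Here, though, the interior is positively identified as S. mutans and glucan, and the exterior carries a different species label. Attenuation could distort their measured proportions, but would hardly create that arrangement or the difference in height. Fluorescent dextran also reports glucan made by other enzymes, including GtfC, GtfD and the S. oralis glucosyltransferase. Those genes remain in both communities, and evidently do not suffice to build the mounds.

The supported conclusion is that segregation under these conditions depends on S. mutans GtfB. Most likely, its insoluble glucan holds dividing S. mutans cells together and provides a scaffold that expands into mounds, with S. oralis confined to the outside. Without it, the two species remain intermixed in a low layer. The images do not distinguish whether S. oralis is lifted outward by the expanding mound or grows over it, which would take time-lapse imaging, but either route is consistent with GtfB-made matrix driving the separation.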